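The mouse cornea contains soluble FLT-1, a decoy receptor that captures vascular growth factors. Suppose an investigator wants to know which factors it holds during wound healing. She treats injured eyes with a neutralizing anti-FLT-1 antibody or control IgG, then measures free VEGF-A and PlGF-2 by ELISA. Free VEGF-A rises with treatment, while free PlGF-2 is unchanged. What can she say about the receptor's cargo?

The usual reading is that little PlGF-2 was sequestered, but this assumes that the antibody releases both factors. An antibody can dislodge one ligand and leave another bound, even at overlapping sites.

She should preload immobilized FLT-1 with each ligand separately, then add antibody or isotype IgG for about six hours, keeping ligand concentration constant. After washing, she should detect retained ligand. With background subtracted, the fraction displaced is 1 − (antibody signal / isotype signal). Unless PlGF-2 is displaced, its unchanged level cannot tell her how much the receptor held.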